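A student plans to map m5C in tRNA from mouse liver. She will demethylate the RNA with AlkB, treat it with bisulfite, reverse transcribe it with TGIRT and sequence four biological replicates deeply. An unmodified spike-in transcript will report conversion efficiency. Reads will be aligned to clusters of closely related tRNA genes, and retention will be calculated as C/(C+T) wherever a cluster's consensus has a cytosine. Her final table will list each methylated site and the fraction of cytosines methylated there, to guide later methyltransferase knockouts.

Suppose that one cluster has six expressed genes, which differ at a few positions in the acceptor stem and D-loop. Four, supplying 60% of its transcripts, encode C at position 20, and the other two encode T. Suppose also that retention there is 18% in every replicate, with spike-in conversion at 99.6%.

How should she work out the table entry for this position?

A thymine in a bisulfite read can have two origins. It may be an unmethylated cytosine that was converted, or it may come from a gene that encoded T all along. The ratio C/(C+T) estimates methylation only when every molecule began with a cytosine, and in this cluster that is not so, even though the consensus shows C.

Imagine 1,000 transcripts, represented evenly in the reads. Before assigning the 180 C reads to the 600 that carry cytosine, she needs to know whether the other 400 are copied faithfully. Uridines in the D-loop are commonly modified, and a bulky form such as acp3U would survive AlkB and could make TGIRT insert the wrong base. If 45% of them read as C, she would see 18% retention with no m5C at all. Her spike-in lacks such modifications, and replication would simply repeat the error.

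Position 20 is not an established m5C site, so she should list it as unresolved and keep it out of her knockout planning. She can measure the miscall rate by sequencing an aliquot treated with AlkB alone, identifying the T genes by their differences at other positions. In the bisulfite libraries, she should likewise assign reads by other differences that survive conversion. If retention remains among reads from the C genes, she can report the fraction measured there. If the T genes account for it, she should record a probable copying artefact.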